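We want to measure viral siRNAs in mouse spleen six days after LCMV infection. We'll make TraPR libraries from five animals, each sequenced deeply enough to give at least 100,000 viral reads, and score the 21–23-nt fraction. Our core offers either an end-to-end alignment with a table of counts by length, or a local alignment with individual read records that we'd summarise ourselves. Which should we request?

Most people would worry about having too few viral reads, but your depth covers that. My concern is reducing each molecule to one number, because different species with the same value become inseparable and are credited to whichever you expected. On an ion-exchange column, for instance, chains extended with alternating neutral and charged units can emerge with the starting material and be scored as unreacted.

Your length table would similarly merge siRNAs with other viral fragments and overstate dicing by an unknown amount. LCMV's 5′ ends yield plentiful RNAs bearing a non-templated G. These appear largely Dicer-independent, come through TraPR, and trail from a 20-nt peak into your fraction.

Request the local alignment, since end-to-end alignment drops such reads or treats the G as a mismatch. Accept up to three soft-clipped bases and add them back to the length. At both ends of both segments, flag reads starting with the extra G, which reverse-strand records show as a trailing C. Report those separately, and keep all other terminal reads, where likely siRNAs concentrate.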